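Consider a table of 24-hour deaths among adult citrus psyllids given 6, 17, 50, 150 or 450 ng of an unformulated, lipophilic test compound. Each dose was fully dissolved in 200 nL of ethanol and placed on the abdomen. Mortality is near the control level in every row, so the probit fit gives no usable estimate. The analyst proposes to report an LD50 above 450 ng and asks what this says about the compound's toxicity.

Each death arises from two events: compound enters the insect, and enough arrives to kill it. Let D be the applied dose, f the fraction entering and L the internal dose that kills half the insects. Treating f as constant, half die when fD = L, so

observed LD50 = L/f.

A flat table therefore means either that L is large or that f is small. Complete dissolution fixes D but guarantees nothing about f. Raising D leaves the two explanations confounded, so the informative move is to change f while holding D fixed.

A trace of nonionic surfactant probably does this by improving spreading and uptake on wax, and it can lower the observed LD50 tenfold or more. Hence, before switching solvents, remake every dose in ethanol containing 0.01% Tween-80. Keep that level constant so that it cannot vary with dose, and include it in controls to account for deaths it causes itself.

The mechanism is inferred and its generality uncertain, so repeat the ethanol series and its control alongside. A response only with Tween identifies formulation as the limit.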